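If liver cells contain the enzyme that makes carbon tetrachloride harmful, surely a dose will damage them. So a physiologist might think, but certain mutant mice retain a band of enzyme-positive cells and show no detectable injury. Possibly those cells process too little of the chemical to die.

A geneticist might similarly assume that bacteria found after editing an essential gene have tolerated the change. Some disappear with further growth, probably because spare enzyme capacity postponed the harm. In both fields, being present gets mistaken for being able to finish the job.

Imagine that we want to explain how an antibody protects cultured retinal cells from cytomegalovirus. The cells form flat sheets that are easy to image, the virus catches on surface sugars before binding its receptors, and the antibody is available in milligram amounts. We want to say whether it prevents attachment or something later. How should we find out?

Once again there is a gap between showing up and succeeding, and a count made within that gap includes future failures. Virologists usually count particles bound on ice, which prevents entry. Like the stained liver cells or the lingering bacteria, those particles may have met only the first requirement, so an antibody that loosens their final grip could be declared to act later. Simply waiting, as the geneticist does, is no dependable cure, because the cold itself may withhold the next step.

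Equal binding on ice does not prove that attachment is unharmed. An inhibitor can show nothing there yet halve the particles retained at 37°C, though the evidence is narrow and the cause unsettled.

So add a warm experiment, with an inactive antibody for comparison. Expose cells to treated virus at 37°C for 20 minutes, substitute medium containing the same antibody, and fix 100 minutes later. Count every particle, inside and out. Then, using different colors for the viral core and envelope, score the fraction of cores that have shed their envelope. Claim a purely later block only if binding holds up at both temperatures.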